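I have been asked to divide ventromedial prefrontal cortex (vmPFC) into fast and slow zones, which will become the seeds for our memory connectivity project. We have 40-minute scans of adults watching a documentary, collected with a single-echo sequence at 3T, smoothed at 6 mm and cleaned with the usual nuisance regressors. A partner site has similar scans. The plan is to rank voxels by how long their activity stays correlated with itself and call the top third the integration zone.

Every connectivity result will inherit this ranking, so I need to know what puts a voxel at the top. The vmPFC lies beside the sinuses, and in data processed like ours, its poorest voxels can look slowest. A plausible but untested reason is that smoothing suppresses white noise while leaving slow fluctuations from breathing, movement and drift, even after nuisance regression. Signal quality could account for around half the variance in my map, so the top third might largely outline the dropout.

Before drawing any seeds, I will do the following.

1. I will compute each voxel's temporal signal-to-noise ratio (tSNR) as its temporal mean over its standard deviation, taking the mean before denoising removes it.
2. I will compute autocorrelations to about 100 seconds, or further if they have not flattened.
3. I will fit A(t) = a·exp(−bt) + c and take the time to reach 0.1, which is ln[a/(0.1 − c)]/b. Fits with c ≥ 0.1 never cross and get flagged. I will try other thresholds too.
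4. I will plot decay time against tSNR and regress out tSNR separately at each site.
5. I will correlate the two residual maps in a common space.
6. I will compare median vmPFC decay with primary visual cortex in the same people, then repeat with voxels matched on tSNR. That ordering deserves more trust than the seconds do.

Steps 4 and 5 decide the job. If the residual maps agree, I will draw seeds from them, noting that artifacts tied to anatomy can also replicate. If they disagree, I have no defensible zones to hand over.

Labs report mixed results on this relationship, so I will check ours under different smoothing and filtering, remembering that filters also remove slow neural signal.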